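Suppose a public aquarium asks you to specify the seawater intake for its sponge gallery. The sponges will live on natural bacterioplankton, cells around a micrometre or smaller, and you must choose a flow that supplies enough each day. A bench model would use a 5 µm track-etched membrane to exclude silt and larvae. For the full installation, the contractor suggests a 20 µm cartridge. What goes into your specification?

You might multiply the sea's cell concentration by the flow and call that dinner. But cultured Synechococcus, just a micrometre wide, loses a third to a half of its numbers across 20 µm cartridges, spun-bonded and pleated alike. It passes that finer membrane almost completely, and 35 µm pleated polypropylene too. So pencil in the latter. Whether wild bacteria fare as well is something you must measure. Run real seawater at full volume and flow, two or three times, taking cytometer counts at source and tank inlet for both cartridge and membrane. Approve the cartridge if the recoveries agree, and size the flow from delivered cells.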